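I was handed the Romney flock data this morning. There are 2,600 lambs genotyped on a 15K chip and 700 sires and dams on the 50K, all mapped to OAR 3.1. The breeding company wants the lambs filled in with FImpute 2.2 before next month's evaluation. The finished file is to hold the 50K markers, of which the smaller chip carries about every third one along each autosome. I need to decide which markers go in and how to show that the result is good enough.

Imputation works only where the typed markers can tell the reference haplotypes apart. That becomes a problem when going up to whole-genome sequence, because a few megabases can hold a great excess of sequence variants and hardly any array markers. FImpute can abort a whole chromosome over such a block, or finish and impute it badly. For a sequence job I would count both kinds of site per megabase first, and with this version and assembly I would remove 70–74 Mb of chromosome 10.

But my reference is the 50K chip. No sequence variants enter these files, and there are about two markers to fill in for each typed one all along the genome. The pile-up cannot occur here, so cutting that interval would just lose usable markers. I will submit everything that passes ordinary quality control.

1. I will apply our usual call-rate filters to animals and markers, and drop markers with unknown or duplicate positions.
2. I will confirm that both chips use the same allele coding, and check the recorded parents for Mendelian conflicts.
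3. I will build the genotype, pedigree and map files, with consecutive marker indices for each chip.
4. I will split the 700 parents into five groups. Each group in turn will be withheld from the reference, masked to the 15K markers and imputed.
5. I will correlate true and imputed genotypes at the masked markers, and plot the results by position so that any weak chromosome ends are visible.
6. I will run the lambs against the full reference, confirm that all 26 autosomes finished, and send the accuracy summary with the genotypes.

Chromosome 10 goes in whole, like the others.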